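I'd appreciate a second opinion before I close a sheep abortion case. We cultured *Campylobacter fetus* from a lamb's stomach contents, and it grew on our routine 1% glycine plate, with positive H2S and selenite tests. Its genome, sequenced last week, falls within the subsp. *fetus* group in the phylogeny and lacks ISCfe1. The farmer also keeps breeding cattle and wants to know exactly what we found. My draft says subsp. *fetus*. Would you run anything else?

Send the report as drafted. Extra culture work is needed when a subsp. *fetus* identification depends on growth at 1% glycine, since *venerealis* can manage up to 1.1%. You would then need a range of plates showing growth beyond that level. Here you already have a genome phylogeny, supported by the absence of ISCfe1, and that is stronger evidence than any tolerance test. Give sequencing as the basis of the identification, list the biochemical findings as consistent with it, and close the case.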